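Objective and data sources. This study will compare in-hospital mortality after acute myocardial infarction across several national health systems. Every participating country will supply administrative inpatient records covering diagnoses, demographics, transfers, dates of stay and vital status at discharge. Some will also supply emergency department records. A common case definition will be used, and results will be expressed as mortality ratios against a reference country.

Planned analysis. A common definition can disadvantage countries that bill early deaths as inpatient stays when others bill them as outpatient visits. We will therefore document national billing rules and tabulate deaths by stay length, treating an unusually low day-zero share as a warning.

Conventional mortality will be D/N, where N denotes inpatient cases and D their in-hospital deaths within 30 days.

If every country omitting early deaths supplies emergency records, we will use (D + E)/(N + E) in those countries. E comprises only unadmitted patients who died with infarction as their first-listed diagnosis. Otherwise, we will use (D − D0)/(N − N0) in every country, where N0 comprises all stays with identical admission and discharge dates and D0 their deaths.

Conventional and aligned ratios will be standardized by age and sex, published together with transfers retained, and repeated for ST-elevation infarction.

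Because support for these corrections is limited to one pair of countries, we will check their agreement wherever possible. Exclusion understates absolute mortality and misses brief overnight stays. Remaining differences will not be taken as proof of unequal care.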